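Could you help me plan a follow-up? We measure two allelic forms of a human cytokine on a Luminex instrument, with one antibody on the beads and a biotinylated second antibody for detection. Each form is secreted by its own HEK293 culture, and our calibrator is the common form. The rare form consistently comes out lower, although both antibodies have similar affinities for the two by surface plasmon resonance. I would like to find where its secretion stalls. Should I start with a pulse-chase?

First find out whether equal amounts of the two forms give equal fluorescence. Your affinity measurements tested one antibody at a time, whereas the detector on a bead meets cytokine that is already held. Capture might reshape its binding site in just one form, and a severalfold misreading is possible.

1. Purify some of each form from HEK293 cultures grown your usual way. Determine concentrations by A280, using each form's extinction coefficient, before adding carrier protein.
2. Dilute both in medium from untransfected cells and measure them in one bead run. Fit four-parameter logistic curves and check that they are parallel. Parallel curves can still be offset.
3. Read the purified rare form against the common calibrator, and calculate r = reported concentration / known concentration at each dilution.
4. Quantify each supernatant with its matching calibrator. If r is steady, you can also divide your old rare-form values by it.
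5. Confirm spike recovery at about five levels on several days.

The pulse-chase becomes worthwhile if the rare form is still scarce after this.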